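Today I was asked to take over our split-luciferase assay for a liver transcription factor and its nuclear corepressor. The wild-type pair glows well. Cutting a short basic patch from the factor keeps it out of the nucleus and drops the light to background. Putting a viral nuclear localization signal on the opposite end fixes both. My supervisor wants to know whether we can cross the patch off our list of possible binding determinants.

We can't yet. We swapped one basic patch for another, and the newcomer could be doing the binding, however distant it is. I don't know how often that happens, so I need a direct check. I'll align our patch to the classical four-residue import core and alter only position three, which importin tolerates, making alanine and milder versions without the viral signal. Then I'll image them and read luminescence against wild type and the deletion at matched expression. A dark but nuclear mutant implicates the patch beyond import. Bright mutants clear only those substitutions.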